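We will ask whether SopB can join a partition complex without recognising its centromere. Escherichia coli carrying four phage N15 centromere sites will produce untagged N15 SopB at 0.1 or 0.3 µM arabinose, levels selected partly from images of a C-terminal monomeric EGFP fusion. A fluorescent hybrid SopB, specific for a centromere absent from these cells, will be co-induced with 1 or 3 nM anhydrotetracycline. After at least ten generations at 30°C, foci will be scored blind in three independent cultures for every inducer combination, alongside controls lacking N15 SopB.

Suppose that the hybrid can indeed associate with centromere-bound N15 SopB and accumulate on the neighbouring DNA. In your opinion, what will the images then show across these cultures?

I first need enough N15 SopB to build a complex. Arabinose at 0.1 to 0.3 µM is very little, roughly 10^14 molecules per mL, or a million per cell at 10^8 cells per mL. A strain that metabolises it could exhaust that, and weak induction can vary between cells. However, these doses were chosen partly from images of the EGFP fusion, which argues that they work under comparable growth conditions. Removing the tag might shift abundance somewhat, but even 100 dimers per cell is roughly 100 nM, above the nanomolar affinities typical of centromere binding. It would take a large drop to empty four sites.

Next I compare recruited signal with background. As a rough illustration, with 300 hybrid molecules per cell and a diffraction-limited spot covering a tenth of the cell, about 30 contribute to the local background. Recruiting another 30 doubles the brightness there. Binding only to the few centromere-bound dimers might be hard to see, but accumulation on neighbouring DNA, which I am assuming, allows tens to hundreds. Thousands of free molecules could hide that, though this seems unlikely at such low anhydrotetracycline doses.

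Could untagged SopB crowd the hybrid out? The four sites will saturate, but the hybrid doesn't need them, and roughly ten kilobases of flanking DNA offer room for hundreds of dimers. Competition should at most dim the foci. Assembly takes minutes or less, against several hours of growth, so it has ample time.

I therefore expect discrete hybrid foci over some diffuse background in cells producing N15 SopB, typically one to a few per cell, following the number of separated centromere loci. Controls lacking N15 SopB should show diffuse or nucleoid-wide fluorescence. The difference should recur across cultures and inducer combinations, probably most clearly at 0.3 µM arabinose, with more background at 3 nM anhydrotetracycline.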